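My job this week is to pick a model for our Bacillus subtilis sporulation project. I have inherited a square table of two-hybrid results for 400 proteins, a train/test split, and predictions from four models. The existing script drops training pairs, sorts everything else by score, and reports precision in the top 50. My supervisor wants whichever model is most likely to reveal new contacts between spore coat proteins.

The script leaves in proteins paired with themselves, which worries me. Self-binding is much more common per pair tested, so a model could top this ranking on homodimers alone. Retesting wouldn't expose it, since those dimers really form. I'll tally self-pairs in each top 50, then make two leaderboards. One will cover only self-pairs. For the other, I'll delete them from the candidates and test positives, select 50 afresh, and divide hits by 50. My supervisor needs that second leaderboard. I can't tell whether the order will change until I run it.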